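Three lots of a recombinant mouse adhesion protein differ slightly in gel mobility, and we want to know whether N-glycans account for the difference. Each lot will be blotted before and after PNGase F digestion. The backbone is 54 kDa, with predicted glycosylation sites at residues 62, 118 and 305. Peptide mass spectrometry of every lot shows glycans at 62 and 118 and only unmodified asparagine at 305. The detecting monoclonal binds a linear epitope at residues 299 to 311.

First, compare the whole epitope and its neighboring residues with the sites that actually carry glycans. PNGase F converts glycosylated asparagines to aspartates, and such a change in an epitope can abolish detection even by an antibody that does not require sugar. Here the only predicted site in the epitope, residue 305, is unoccupied in every lot. The enzyme does not act on an unmodified asparagine, and the nearest occupied site is about 180 residues away. The epitope will be unchanged, so the standard analysis applies with the existing antibody.

Second, denature and reduce equal amounts of each lot, and add nonionic detergent according to the enzyme supplier's instructions. Divide each sample between a PNGase F reaction and a buffer-only reaction, and incubate them under identical conditions. Include a known glycoprotein to confirm enzyme activity.

Third, run all samples on one gel with size markers, placing the three digested lots next to one another so that small differences are visible. Transfer the proteins, use the routine membrane stain to confirm even loading and the shift of the control glycoprotein, and probe at the usual antibody dilution.

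Fourth, estimate the apparent mass of each band from the markers. The expected figure shows a solid band near 54 kDa in every digested lane, lower and probably sharper than its untreated partner.

Fifth, compare the lots. If their digested bands converge, attribute the original mobility differences to N-glycans. If a lot shows intermediate bands, repeat its digestion with more enzyme or a longer incubation. If a difference persists after complete digestion, investigate other causes, such as O-glycosylation or proteolytic trimming.

Finally, report the apparent masses before and after treatment for each lot, together with the full blot image and the membrane stain.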